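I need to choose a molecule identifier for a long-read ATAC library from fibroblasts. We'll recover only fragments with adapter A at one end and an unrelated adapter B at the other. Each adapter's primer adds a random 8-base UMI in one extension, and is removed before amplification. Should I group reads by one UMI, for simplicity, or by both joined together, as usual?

Joining primer-added tags helps only if the second says something new. It wouldn't if a strand curled back and copied its first tag. That's probably why most dual-barcode reads from single-adapter droplet libraries have matching UMIs, which are good for correcting each other but add no diversity.

Such copying needs a 3′ tip that pairs with the adapter at the opposite end. My strands finish in unrelated adapters, so the tip has no partner there, and each UMI comes from its own primer. Together they give 4^16 possible identifiers, against 4^8 for one. I'll join them in the usual way.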